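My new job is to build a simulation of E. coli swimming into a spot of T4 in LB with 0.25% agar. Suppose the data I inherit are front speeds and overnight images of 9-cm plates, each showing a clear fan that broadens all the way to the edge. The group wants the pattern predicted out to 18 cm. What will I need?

I mustn't tune the model to make an endless fan. These sectors typically close and leave a narrow infection moving with the front. Leftover attractant may steer the flanks inward, though plain spreading into unused medium could also do it. I need a 48-hour series on corner-inoculated 24-cm plates to test against.

I'll use reaction-diffusion-advection equations with four features. Infection must pass through sequential stages, because an exponential latent period lets cells lyse too early and keeps the flanks diverging. Infected cells must stay chemotactic, or phage transport fails. Nutrient and attractant need separate fields, since merging them gives falsely straight boundaries that would match my small plates all too well. Lysis must depend on nutrient R, or clearing spreads too fast behind the front. I'll use a lysis rate of ηR/(R+K) and a burst size of 1+βR/(R+K), where K is the half-saturation constant and η and β set the maxima.

I'll also switch off phage reactions below one virion per grid site and fit chemotactic strength and bacterial diffusion to front speed. Dose thresholds need measuring, so I'll start with large plates at several doses.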